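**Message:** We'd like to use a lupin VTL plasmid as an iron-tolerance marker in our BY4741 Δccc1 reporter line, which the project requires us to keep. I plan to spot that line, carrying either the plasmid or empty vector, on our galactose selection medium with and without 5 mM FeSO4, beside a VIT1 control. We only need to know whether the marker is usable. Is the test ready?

**Reply:** You will be judging rescue in just one background, which misleads when a peculiarity of the host is taken for a property of the protein. Some VTLs rescue in DY150 yet fail in BY4741, so a negative couldn't show that yours lacks transport activity.

But your question is about growth in this very line. If its background prevents rescue, the marker really is unusable for you, whatever another strain would do.

Go ahead as planned. Use fivefold dilutions, check that everything grows without added iron, and adopt the marker if it separates cleanly from empty vector on iron.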